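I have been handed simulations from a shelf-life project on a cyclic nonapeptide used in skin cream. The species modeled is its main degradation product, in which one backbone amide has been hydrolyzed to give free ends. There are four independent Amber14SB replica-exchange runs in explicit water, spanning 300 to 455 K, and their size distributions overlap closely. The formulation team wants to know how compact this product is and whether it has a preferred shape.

These distributions come from copies of the molecule that wander up and down in temperature, rearranging while hot and contributing room-temperature frames when cool. They are trustworthy when the heating lets the backbone cross its barriers. In a small closed ring, that can fail because adjacent ψ angles must turn together. Repeats can then agree simply by being stuck alike, and I would need higher temperatures, another sampler and a separate torsion-parameter test.

But hydrolysis has opened this ring. What was simulated is a short linear chain, with no closure constraint to couple those flips. I can treat the overlap as ordinary evidence of convergence and do my standard analysis.

1. I'll confirm that the new termini carry charges appropriate to the formulation's pH, because their attraction affects compactness.
2. I'll remove the initial relaxation and make the routine checks that replicas travel the ladder, backbone angles change state, and early and late blocks agree.
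3. From the 300 K frames, I'll calculate the radius of gyration and the end-to-end distance. I'll report their distributions and means. With four independent runs, the standard error is the standard deviation of the run means divided by two.
4. I'll align the backbones, cluster all the retained frames together, and count each cluster's share in each run. All four use one model at one temperature, so these shares estimate that model's equilibrium populations.
5. I'll provide representative structures for the well-populated clusters. If none dominates, I'll describe the product as flexible and avoid presenting a single structure as the answer.

My report will state that these are Amber14SB predictions for water, which is simpler than a cream. The existing runs should be enough for this request, and I see no reason to book time for additional protocols.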